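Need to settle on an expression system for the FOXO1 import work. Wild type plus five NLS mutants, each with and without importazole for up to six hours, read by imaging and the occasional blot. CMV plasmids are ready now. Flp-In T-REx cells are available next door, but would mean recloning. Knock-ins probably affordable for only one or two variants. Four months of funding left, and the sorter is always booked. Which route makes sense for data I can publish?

I'd make Flp-In T-REx lines and use the CMV plasmids for pilots while they grow. Inducible expression from one locus makes six variants comparable, limits the overexpression that can distort FOXO1 localisation, and needs no sorter. Knock-ins would take most of your four months without covering the panel.

Start subcloning into pcDNA5/FRT/TO this week, and test the borrowed cells for mycoplasma. Cotransfect pOG44 and each construct at about 9:1, without Zeocin, in duplicate. After 48 hours, select with hygromycin (usually 100 to 200 µg/ml), maintaining blasticidin and including a control without pOG44. Pool the colonies from each transfection. Allow six to eight weeks including cloning and validation, leaving about two months for experiments.

Meanwhile, work out the assay with low-DNA transients. FOXO1 is largely cytoplasmic in serum, so you need to trigger import to see a block. Try an hour of 40 µM importazole, then a PI3K or Akt inhibitor for 30 to 60 minutes. Establish early that wild type responds to importazole, and check cell health before extending to six hours. The drug can also lower levels of transiently expressed proteins within hours, so dimmer nuclei alone don't prove an import block. This varies between proteins and labs, so compare drug and vehicle whole lysates for each construct, including a non-nuclear control with the same tag and promoter.

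Once the pools are ready, titrate overnight doxycycline from about 0.1 to 10 ng/ml in tetracycline-free serum, and use the lowest dose that gives even, measurable expression. Measure nuclear to cytoplasmic ratios in at least 100 cells per condition, with statistics on three independent experiments. Blot for expression with and without drug, and for Akt-site phosphorylation, since the basic NLS overlaps the Ser256 Akt motif and your mutations could alter both.

If you have no colonies by week six, finish with transients. They are publishable if you compare cells within a matched, low expression range and show that localisation doesn't track brightness. They are also the better choice if your question needs a different cell type. Either way, staining endogenous FOXO1 to confirm the drug effect gives reviewers much of what a wild-type knock-in would.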